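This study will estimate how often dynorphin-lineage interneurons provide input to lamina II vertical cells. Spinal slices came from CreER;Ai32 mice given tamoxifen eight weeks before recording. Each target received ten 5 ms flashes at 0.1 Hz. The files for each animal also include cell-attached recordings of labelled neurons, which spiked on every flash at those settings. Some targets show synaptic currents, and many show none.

Such data arise when light fires opsin-bearing neurons and their terminals release transmitter onto the recorded cell. Blank traces mislead when the first step fails, as it can about a week after tamoxifen, or when pulses come faster than a population can follow. Here, induction preceded recording by eight weeks, and labelled cells fired under the mapping stimulus. The standard analysis therefore applies.

1. We will include every target with a stable recording, with no exclusion or adjustment for time since induction.
2. We will score a response when a current repeatedly rises above baseline noise after the flash. All other targets will count as having no detected input.
3. We will measure onset latency and its variability across the ten sweeps. Short, consistent latencies will indicate putative direct input, considered confirmed only where the response is also obtained in tetrodotoxin plus 4-aminopyridine.
4. We will report responders divided by targets tested, with a confidence interval that accounts for clustering by animal, as the frequency of functional input within the slice.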